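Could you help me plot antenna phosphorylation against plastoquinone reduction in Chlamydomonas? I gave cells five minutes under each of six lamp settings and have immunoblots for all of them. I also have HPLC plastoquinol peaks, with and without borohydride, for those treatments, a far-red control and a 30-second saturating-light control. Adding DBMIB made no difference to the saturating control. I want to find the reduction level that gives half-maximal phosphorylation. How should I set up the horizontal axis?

Use F, the reduced fraction of total plastoquinone: divide each untreated peak by its borohydride partner. A scale ending at your saturating control could collapse distinct treatments onto one point. That control may reduce about half the total, while five minutes of moderate light can reduce two-thirds. DBMIB confirms only that the rapidly accessible pool was saturated.

Fit your midpoint in F. Secondarily, report 100 × (F − F_ox)/(F_red − F_ox), using the far-red and saturating controls respectively, and keep values above 100%. Exchange with stored plastoquinone is the likely, unproven cause. Check for gradual recruitment with a time course.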